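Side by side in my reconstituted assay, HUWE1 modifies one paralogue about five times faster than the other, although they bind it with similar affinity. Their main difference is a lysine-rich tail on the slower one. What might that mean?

My best bet is that the tail holds the slower paralogue in a less productive orientation, since similar affinity doesn't guarantee that lysines reach the HECT active site. I'd consider these explanations in order:

1. The basic tail sticks to an acidic surface and mispositions the substrate. Deleting it should restore speed, while changing its lysines to arginine should not.
2. The tail lysines are poor acceptors that compete with better sites. Either change should then help.
3. The tail is incidental, and the faster paralogue has a better placed lysine elsewhere. Neither change would help, so map the sites by mass spectrometry.

If your ubiquitin is His-tagged, check that the gap persists with untagged ubiquitin before cloning. The tag can slow modification of one substrate while sparing another, though it may not with HUWE1.

Compare both mutants alongside the faster paralogue with the tail grafted on. Quantify loss of unmodified substrate, since modification spread over many bands can look deceptively weak.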